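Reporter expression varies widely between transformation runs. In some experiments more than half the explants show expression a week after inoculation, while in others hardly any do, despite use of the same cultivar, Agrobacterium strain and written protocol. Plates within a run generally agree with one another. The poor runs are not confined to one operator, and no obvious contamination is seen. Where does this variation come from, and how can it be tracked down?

The likeliest source is the Agrobacterium culture, followed by the donor plants. Agreement within runs points to something prepared once per run and shared by every plate.

1. Cultures at the same final OD can differ in growth phase and virulence. Streak fresh from one glycerol stock on selection, fix the incubation times, and harvest in log phase, around OD600 0.5 to 0.8.
2. Donor tissue varies with age, season and stress. Standardise leaf position, growing conditions and days since sowing or subculture.
3. Induction may vary between media batches. Use single-use acetosyringone aliquots at 100 to 200 µM, added after cooling, and buffer with MES at about pH 5.5.
4. Co-cultivation conditions can drift. Hold about 22°C, since transfer falls sharply towards 28°C, and keep blotting and plate wetness consistent.

First compare records from good and poor runs, and put a temperature logger beside the plates. Then cross two independently grown cultures with two donor batches on one day, using the same medium and three plates per combination. Repeat two or three times and see which factor expression follows. If neither explains it, compare media batches and incubators.

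Including a Nicotiana benthamiana infiltration with each inoculum also helps, provided the reporter is plant-specific. If that fails too, suspect the bacteria. If it works, look at the explants and co-cultivation.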